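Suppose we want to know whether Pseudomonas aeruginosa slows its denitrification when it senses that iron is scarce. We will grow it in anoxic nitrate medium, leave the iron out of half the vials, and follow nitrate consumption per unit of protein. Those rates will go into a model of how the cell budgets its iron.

Would those sparse cultures be signalling starvation? In one strain at least, anaerobic iron omission nearly halts growth with little rise in the starvation transcripts PrrF and pvdS. Calprotectin, an iron-binding protein, strongly induces both in complete medium and lets cells grow. Not every laboratory sees this, so test it. Compare PrrF at 8 h in triplicate cultures with iron, without it, and with iron plus 10 µM calprotectin heterodimer. If omission induces strongly, we keep it. If only calprotectin does, we measure our rates with calprotectin, crediting iron only for changes that 5 µM heme reverses.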